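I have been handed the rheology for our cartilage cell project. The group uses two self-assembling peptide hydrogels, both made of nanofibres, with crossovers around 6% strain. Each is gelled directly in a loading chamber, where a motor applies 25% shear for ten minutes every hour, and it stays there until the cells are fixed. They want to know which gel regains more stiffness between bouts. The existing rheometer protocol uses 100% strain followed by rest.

My first question is whether these gels ever meet anything harsher than the protocol. If they were spread thinly, I would go up to about 700%, because fibres that reconnect after modest yielding may barely recover from severe shear, and seeing G″ overtake G′ would not distinguish the two. But these form inside the chamber and only ever see 25%. There is no severe deformation for the test to miss, so I will keep the existing protocol.

I will form each gel on the plate at culture temperature, guard against drying, and find a small strain that is linear for both at 1 Hz. Once G′ settles, that reading becomes my reference. Ten minutes at 100% followed by fifty minutes of gentle probing matches their hourly schedule, and four rounds should reveal whether damage is building up.

After each round I will divide G′ by that first reference, since dividing by the previous round would disguise a steady decline. Then I can give the group both sets of percentages, with strains and timings, and recommend the better healer.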